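Phage selection is meant to fish rare sugar-binding proteins out of a large library. Each round may enrich them only modestly, possibly because they bind weakly and their phages grow slowly. After the customary few rounds, real binders remain too scarce to find. Stopping points inherited from efficient systems can hide anything that accumulates gradually.

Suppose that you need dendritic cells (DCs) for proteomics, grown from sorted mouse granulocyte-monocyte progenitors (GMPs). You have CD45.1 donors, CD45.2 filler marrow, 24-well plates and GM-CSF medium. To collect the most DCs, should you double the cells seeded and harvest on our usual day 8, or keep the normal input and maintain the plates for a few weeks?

Day 8 was chosen for other cells, and an endpoint that comes too soon discards output still to come. Culture days correspond to selection rounds, and GMP-derived DCs to the scarce binders, so the first option wastes most of their potential. Doubling the input does not shorten the lag.

Take the longer route. DCs from monocyte-dendritic cell progenitors peak by about day 7, but those from GMPs peak after the second week.

1. Seed 500–1,000 GMPs with 50,000 filler cells per well, for 21 days.
2. Exchange half the GM-CSF medium every three to four days.
3. Pipette off loose cells gently, provisionally on days 16–21.
4. Sort live CD45.1-positive, CD11c-positive, MHC II-high cells, expecting most to carry CD32b.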